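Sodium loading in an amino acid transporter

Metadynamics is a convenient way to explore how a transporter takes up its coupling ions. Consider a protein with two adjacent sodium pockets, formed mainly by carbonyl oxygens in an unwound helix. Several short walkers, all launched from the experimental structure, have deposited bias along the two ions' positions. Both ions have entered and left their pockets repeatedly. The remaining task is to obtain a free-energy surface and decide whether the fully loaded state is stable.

Run a separate metadynamics calculation for each rotamer of any slowly flipping residue whose backbone binds sodium. Give all walkers in a calculation the same dihedral restraint, just strong enough to prevent flips, and never share hills between rotamers. To find candidates, plot every pocket residue's side-chain torsions in each walker, looking for rare jumps or dependence on loading.

Include side chains that face away from the ions, since their rotation can reposition a carbonyl. Repeated ion crossings do not show that this rotation has equilibrated. Hills accumulated over arbitrary stretches of different rotamers can distort the surface by several kcal/mol, enough to hide a basin.

Then hold the pockets empty, singly loaded and doubly loaded, and compute the torsional free-energy profile for each. Profiles started from different rotamers must agree, and a rotamer that stabilizes double loading should be favored by it.

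Present the surfaces as conditional, with unrelated zeros. An equilibrium surface can be obtained by adding the torsion as a third collective variable. How often transporters behave this way is uncertain, so rely on your torsion plots.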